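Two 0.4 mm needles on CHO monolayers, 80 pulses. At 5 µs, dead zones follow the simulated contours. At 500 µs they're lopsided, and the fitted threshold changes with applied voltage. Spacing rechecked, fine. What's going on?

My best bet is electrolysis. At 500 µs you pass 100 times more charge at the same voltage, so the border probably no longer reflects the simulated field. In order of likelihood:

1. Bubbles are coating the thin cathode and unpredictably distorting the field at both needles. Widen the cathode to lower its surface field, starting with 1.2 mm against a 0.5 mm anode, 2.2 mm between centres. Remodel and measure from the anode centre, perpendicular to the line joining the needles. Results vary between labs, so check for gas and erratic current during your strongest train. Also slow the train and clear the needles between wells.
2. pH fronts are adding chemical killing. The anode turns acidic and the cathode alkaline, giving unequal zones that grow with charge. Add 25 mM HEPES and replace the medium at a fixed time soon after pulsing.
3. Voltage droop or heating is shifting the fit, although neither readily explains the asymmetry. Model the voltage measured at the needles, and lengthen the pulse interval if current climbs through the train.

The quickest test is to reverse the leads without moving the holder, using a fresh well with phenol red medium, and film it. If the lopsidedness flips, it's polarity dependent. Death matching the yellow or purple plumes points to pH, while a stunted zone around a frothy needle points to gas. If it doesn't flip, check needle tilt, depth and corrosion.

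If widening and buffering aren't enough, use charge-balanced biphasic pulses or cut to 10 to 20 pulses. Both change the threshold, so repeat your 5 µs reference to match. Redo the 500 µs runs without bubbles, and trust the fit once it agrees across three voltages.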